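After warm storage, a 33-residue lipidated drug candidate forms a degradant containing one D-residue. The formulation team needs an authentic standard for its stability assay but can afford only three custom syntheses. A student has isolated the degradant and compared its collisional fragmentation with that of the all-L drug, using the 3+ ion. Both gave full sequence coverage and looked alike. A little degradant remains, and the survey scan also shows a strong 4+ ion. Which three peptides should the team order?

**1. Do the matching spectra justify ordering epimers near the termini, where inversion is hard to see?**

No. A central site can also be invisible from 3+, however complete the ladder and however attractive its lower proton mobility seems. Spend the remaining degradant on 4+, which can expose sites that 3+ misses.

**2. How should the new comparison be made?**

Gather around twenty higher-energy collisional dissociation spectra of each material at 20% normalised energy. Identify b and y fragments to 10 ppm without merging charges, and convert intensities to shares of the matched total. Compute degradant minus drug for each y²⁺ share, and use t-tests to find the strongest significant increase. Separate runs of the drug alone should show essentially no difference.

**3. If that increase were at y15, what should be ordered?**

Cleavage would follow residue 33 − 15 = 18, favouring inversion at 17 or 18. Order those two epimers and a neighbour, such as 16, since the offset varies. The rule rests on limited evidence, so check each against the degradant's retention time and spectrum before adopting it. If 4+ also shows nothing, the position remains open and these data cannot guide the order.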